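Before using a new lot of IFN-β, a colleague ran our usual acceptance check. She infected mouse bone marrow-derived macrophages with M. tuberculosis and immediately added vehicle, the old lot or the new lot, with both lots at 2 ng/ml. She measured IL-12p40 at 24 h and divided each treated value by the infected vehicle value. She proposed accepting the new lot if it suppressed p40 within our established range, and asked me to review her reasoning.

These concentrations build up as macrophages respond to bacteria while interferon and the IL-10 it promotes modify that response. The order of the signals affects the total. When IFN-β precedes infection by 8–12 h, p40 and TNF-α can rise despite extra IL-10. Had she treated the cells the night before, a fully active lot might have failed a test that demands suppression.

Her additions immediately followed the bacteria, so no well had a period of pretreatment. Suppression is the correct expectation, and her analysis stands. An active lot should leave something like a third of the control p40, although the laboratory's established range should decide acceptance.

She should go ahead, calculating treated divided by vehicle for each lot within each cell preparation. The old lot confirms that the assay responded normally, and the new lot passes if its ratio meets the usual criterion. A series of pretreatment times would add nothing to this decision. I approved the analysis as written.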